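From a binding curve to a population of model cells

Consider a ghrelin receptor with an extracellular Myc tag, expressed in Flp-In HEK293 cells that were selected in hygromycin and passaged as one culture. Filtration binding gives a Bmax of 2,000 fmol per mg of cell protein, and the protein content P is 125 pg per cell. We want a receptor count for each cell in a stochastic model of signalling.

1. The filter collects bound ligand from all cells together. One femtomole is 6.02 × 10⁸ molecules and one picogram is 10⁻⁹ mg, so the mean count is M = 0.602 × Bmax × P, here about 150,000.

2. Summing discards the distribution's shape, and the cells' history cannot restore it. Integration fixes the locus and selection demands resistance, but neither fixes receptor output. Some receptors give uniform pools, while others range from undetectable to very abundant. No typical spread is established.

3. Therefore allow a fraction f with approximately no receptor, and expressers with mean m and coefficient of variation c. Since M = (1 − f)m, we have m = M/(1 − f).

4. The mean squared count is (1 − f)m²(1 + c²). Dividing by M² and subtracting one gives an overall CV² of (c² + f)/(1 − f).

5. A lognormal has mean exp(μ + σ²/2) and CV² equal to exp(σ²) − 1. Lognormal expressers thus require σ² = ln(1 + c²) and μ = ln(m) − σ²/2.

6. Every choice of f and c fits the same Bmax. With f = 0.5, expressers average 300,000, and a uniform model would contain twice as many expressing cells at half that level. Without further data, hold M constant and test f = 0, 0.25 and 0.5 against c from 0.35 to 1.5. Repeat with a few receptors on the negatives, which might still signal. If the conclusions differ among these assumed cases, the shape must be measured.

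7. To measure it, stain Myc on chilled live cells for surface receptor or on permeabilised cells for total receptor, whichever the radioligand reaches. Use cytometry, or imaging with cells counted by nuclei, and let parental cells define the threshold. Estimate f and c, or directly resample background-corrected intensities scaled to average M. One tight positive peak justifies the narrow model.

8. Finally, confirm that the simulated population recovers M, the negative fraction and the upper tail. Where possible, test its predictions by co-staining a signalling marker and comparing positive and negative cells from the same well.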